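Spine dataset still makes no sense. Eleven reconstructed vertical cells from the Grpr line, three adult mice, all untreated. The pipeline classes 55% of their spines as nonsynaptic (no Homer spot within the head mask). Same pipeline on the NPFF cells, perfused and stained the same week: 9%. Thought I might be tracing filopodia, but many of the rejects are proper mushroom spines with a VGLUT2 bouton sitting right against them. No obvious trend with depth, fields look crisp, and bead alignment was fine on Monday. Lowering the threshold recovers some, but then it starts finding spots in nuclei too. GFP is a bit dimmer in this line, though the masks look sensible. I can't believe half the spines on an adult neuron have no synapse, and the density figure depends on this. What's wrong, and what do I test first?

Most likely those spines have synapses that your marker misses. Homer staining is weak or barely detectable at many excitatory synapses on dorsal horn GRPR neurons, even when neighbouring synapses stain well. The cause is unknown, and normal Homer1 mRNA doesn't rule it out. Mushroom heads with apposed VGLUT2 boutons are very likely synaptic, and the NPFF result and lack of a depth trend argue against general staining failure. Less likely, dimmer GFP shrinks the masks enough to exclude puncta at the edge of the head.

Test this first on the stacks you have. Shuffle about 50 rejected mushroom spines with accepted Grpr and NPFF spines, and score the raw Homer channel blind, plane by plane. Also compare puncta intensity in the surrounding neuropil between lines, and split the rejection rate by mouse.

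If clear puncta sit just outside the masks, dilate by 100 to 200 nm or use a distance criterion. Apply it to both lines, with a shifted Homer channel to estimate chance hits, and boost GFP with antibody next time. If the neuropil is dim too, or one mouse dominates, suspect fixation or staining and restain both lines together.

I expect faint or empty heads beside bright puncta. In that case, change marker. Co-inject Cre-dependent PSD95-tagRFP and GFP AAVs, give tamoxifen four to five days later if your line is CreERT2, and perfuse about 18 days after surgery. Count tagRFP puncta only in dendrites expressing both constructs, where most spines should have one. Use the same method for NPFF cells, and since PSD95 overexpression can alter synapses, check bouton apposition and compare spine density with GFP-only controls.

Meanwhile, stain spare sections from both lines for PSD-95 or AMPA receptor subunits alongside Homer and VGLUT2. These usually need pepsin, so immunolabel GFP before digestion. Puncta in the Homer-negative heads would confirm the undercount in your tissue. If that is ambiguous, electron microscopy with GFP immunolabelling will settle it.

Leave the threshold where it was, since spots in nuclei mean you're counting noise. For the figure, report spine density and Homer-positive spine density separately, and relabel "nonsynaptic" as "no detectable Homer1". Don't compare synapse density between these lines using Homer, which can miss shaft synapses on GRPR cells too.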